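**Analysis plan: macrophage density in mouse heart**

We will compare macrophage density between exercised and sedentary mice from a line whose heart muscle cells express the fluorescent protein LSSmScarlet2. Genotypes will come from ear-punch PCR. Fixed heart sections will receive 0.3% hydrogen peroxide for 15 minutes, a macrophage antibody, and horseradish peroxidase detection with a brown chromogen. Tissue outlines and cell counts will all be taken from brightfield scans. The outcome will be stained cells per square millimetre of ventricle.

**Sample preparation.** The peroxide step will be retained. It matters for a reporter when native fluorescence must be read afterwards, because this exposure abolishes the signal of purified LSSmScarlet2 in saline buffer. With the response of fixed tissue undetermined, a study relying on that signal would need to measure it before and after treatment against a buffer control.

Here, every measurement is made in transmitted light, and the animals are identified by PCR. The outcome would be identical whether the reporter stayed bright or went entirely dark, so no fluorescence comparison is required. Suppressing endogenous peroxidase, meanwhile, serves a real purpose, since residual blood and some leukocytes can produce brown deposits that confuse the count.

**Quantification.** An observer unaware of group assignment will outline the ventricle and count stained cells. Each count will be divided by the outlined area, and sections will be averaged to give one value per mouse. We will report the difference between group means with its 95% confidence interval. All sections will be blocked and stained by the standard protocol.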